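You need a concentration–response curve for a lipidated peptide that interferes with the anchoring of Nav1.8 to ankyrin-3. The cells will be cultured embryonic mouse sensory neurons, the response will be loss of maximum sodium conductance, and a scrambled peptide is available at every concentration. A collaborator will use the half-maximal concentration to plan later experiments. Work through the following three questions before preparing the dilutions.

Question 1. What curve should you expect if you incubate the cells with peptide and record with no further treatment?

It may well look flat, leaving you no meaningful midpoint to fit. In these neurons, a concentration that works produces no detectable decline in conductance while the cells are unstimulated. The same treatment lowers conductance by approximately a third once they have been stimulated with cAMP. You could end up telling your collaborator that the peptide is weak or inactive when the assay simply could not show its effect.

Question 2. How should each point be collected?

Treat for 24 hours with the chosen concentration of peptide or of scramble. Include 30 µM in the series, because that concentration is known to work. Then give every dish 250 µM 8-Br-cAMP for 30 minutes at 37°C, and record straight afterward. Hold this stimulation constant across the series, controls included, since it is what makes the response visible. Determine maximum conductance in whole-cell voltage clamp, using 500 nM tetrodotoxin to leave a current carried mainly by Nav1.8. Pair each concentration with its stimulated scramble on the same day.

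Question 3. How do you turn the recordings into the value your collaborator needs?

At each concentration, divide mean peptide conductance by mean scramble conductance, subtract the result from one and multiply by 100. Before using values per picofarad, examine capacitance across the series. It can be elevated in stimulated cells that have had peptide, which would overstate the response and could distort the curve. Plot percentage loss against log concentration and fit the plateau from the data, without assuming that conductance will fall to zero. If the series defines that plateau, read off the concentration giving half of it. Send that value as the peptide's potency in cAMP-stimulated embryonic neurons, with the stimulation conditions attached.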